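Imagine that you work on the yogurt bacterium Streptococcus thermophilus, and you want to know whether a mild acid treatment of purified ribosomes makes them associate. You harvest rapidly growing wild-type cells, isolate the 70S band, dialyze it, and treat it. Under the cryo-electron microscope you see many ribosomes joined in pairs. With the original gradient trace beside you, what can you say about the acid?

You can say nothing yet, because the untreated material may be full of dimers too. This organism has long-form hibernation promoting factor, a protein dimer with two ribosome-binding hands. A ribosome held in one hand sediments at 70S, and the other hand probably takes a partner later. The evidence is limited, so look for yourself. Freeze untreated, dialyzed material, count dimers D with reproducible 30S–30S contacts and monomers M, and compare 2D/(2D+M) between conditions. For a starting sample free of these dimers, use a strain lacking the factor.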